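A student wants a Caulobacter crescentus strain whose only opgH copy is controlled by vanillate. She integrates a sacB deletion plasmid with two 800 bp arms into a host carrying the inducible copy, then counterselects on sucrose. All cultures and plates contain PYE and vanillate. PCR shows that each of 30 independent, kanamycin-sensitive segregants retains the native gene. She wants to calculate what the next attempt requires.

A tested colony has passed two filters: plasmid excision and survival. Equal arms should produce deletion and wild-type cells about equally often. If deletion cells form colonies with relative success s, their share is

f = 0.5s/(0.5s + 0.5) = s/(1 + s).

The probability of missing them in n colonies is (1 − f)^n. With s = 1 and n = 30, that is about one in a billion, so bad luck is implausible. For small f, a 95% chance of a hit takes roughly 3/f colonies, which grows without limit as s approaches zero. She therefore needs to raise s.

Survival during construction can depend on the medium, even though finished OpgH depletion strains thrive in PYE with inducer. She should rebuild in M2G minimal medium with 0.5 mM vanillate, using it for every broth and plate from transformation recovery through patching. Each plating needs three to five days at 30°C.

PYE's low osmolarity is only the suspected cause, and s has no established value in either medium. She can estimate f by genotyping 24 new segregants with primers outside the arms. No hits would put it below about 12%, calling for a review of medium and complementation.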